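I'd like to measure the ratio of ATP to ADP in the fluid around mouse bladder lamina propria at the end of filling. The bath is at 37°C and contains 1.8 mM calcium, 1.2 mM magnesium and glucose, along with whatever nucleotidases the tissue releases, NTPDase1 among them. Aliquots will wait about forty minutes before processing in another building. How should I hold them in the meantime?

Your ratio compares a substrate with an intermediate, and the enzymes that make and remove that intermediate travel in the same tube. A preservative chosen with one enzyme in mind needn't act evenly on the others. If it favours production and prevents removal, it can distort the sample more than doing nothing would. Here that would lower ATP and raise ADP, and you would credit the bladder with conversion that took place in transit.

So don't rely on EGTA alone. Although NTPDase1's properties suggest a modest slowdown, removing calcium while magnesium remains can make this mixture hydrolyse ATP faster and cease hydrolysing ADP. Other groups' results are mixed, and you should verify the behaviour of your own samples.

Quench each aliquot immediately in cold pH 4 buffer and keep it cold. Beforehand, spike separate portions of tissue-free bath fluid with 2 µM etheno-ATP or etheno-ADP. Hold them untreated, with 5 mM EGTA, or quenched, and compare them by fluorescence HPLC at zero and forty minutes, alongside enzyme-free substrate. Accept a holding method only if both substrates stay unchanged.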